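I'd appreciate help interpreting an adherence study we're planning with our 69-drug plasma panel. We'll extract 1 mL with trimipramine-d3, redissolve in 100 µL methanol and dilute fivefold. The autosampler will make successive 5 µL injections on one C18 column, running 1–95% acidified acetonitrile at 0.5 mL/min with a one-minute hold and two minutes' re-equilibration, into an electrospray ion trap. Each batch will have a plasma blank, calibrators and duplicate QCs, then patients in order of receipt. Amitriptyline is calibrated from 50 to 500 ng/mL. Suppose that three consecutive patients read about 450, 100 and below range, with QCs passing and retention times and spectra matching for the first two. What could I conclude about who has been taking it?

Let's start with how much drug reaches the column. We take 1 mL of plasma into a final 500 µL and inject 5 µL, so at full recovery the first patient supplies about 4.5 ng and the second about 1 ng. These loads are far below the capacity of an ordinary C18 column.

Since 100 follows 450, we should consider carryover, as amitriptyline is a lipophilic base that can stick to injector surfaces. To create the second result, about 22% of the first injection would have to reappear. A working autosampler typically carries over roughly 0.01–1%, and acidified 95% acetonitrile elutes this drug well. Even 1% adds only 4.5 ng/mL. Matching spectra cannot exclude carryover, but we would need a gross fault, which should also disturb low calibrators or QCs following high ones. A blank after the top calibrator would document this cheaply.

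Next we should ask what falling below 50 ng/mL means. With a half-life of roughly a day, someone taking 10–25 mg nightly can easily remain below that level, as can a rapid metaboliser on a higher dose.

We can therefore conclude that the first two patients have taken amitriptyline recently, and that the second reading is real at about 100 ng/mL. Single samples do not establish regular dosing or show that the first patient is more adherent. We should report the third as below 50 ng/mL, and check dose, sampling time and, if available, nortriptyline before inferring missed doses.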